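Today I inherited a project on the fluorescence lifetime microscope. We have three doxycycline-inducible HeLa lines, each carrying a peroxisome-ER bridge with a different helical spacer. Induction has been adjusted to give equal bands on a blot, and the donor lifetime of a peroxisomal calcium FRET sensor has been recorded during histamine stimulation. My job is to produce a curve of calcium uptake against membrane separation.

That horizontal axis assumes the spacer changes only separation. It could also change delivery to peroxisomes or draw them toward the nucleus, and equal bands reveal neither. Meanwhile, native ACBD5 contacts could make a weak bridge look competent. Reading lifetimes fixes none of this, so here is my plan.

1. I will give each line, plus a non-bridging control line, either control or ACBD5 siRNA 72 hours before imaging. Induction and sensor transfection follow 24 hours before imaging. This crossing matters most, because it asks which bridges restore lost uptake.

2. I will blot for ACBD5 and track peroxisomes at 50 ms intervals, expecting faster movement after detachment. Tracking must precede stimulation, which slows them.

3. I will measure each cell's fraction of bridge signal on peroxisomes and their distance from the nucleus, then match lines within their shared range of peroxisomal signal.

4. I will apply 100 µM histamine in calcium-free buffer, allow recovery, and add 1 mM calcium. Depletion should weaken uptake after ER release while mostly sparing uptake after entry.

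5. I will convert lifetimes to FRET efficiency, using one minus the sensor's donor lifetime divided by the donor-only lifetime, or E = 1 − (τ/τ₀). I need baseline, peak and their difference, since a lower start can enlarge the rise. A cytosolic sensor gets the same treatment.

6. I will fit response against bridge, depletion and their interaction, with independent transfections as replicates, and see whether differences survive at similar targeting and position.

7. I will plot against separation only if electron microscopy shows distinct gaps while targeting, position, contact extent and cytosolic responses are comparable. Otherwise, the axis gets construct names.

Support for this approach is limited, the matching is unvalidated, and no best gap is established. I will pilot it to learn our effect sizes before booking the full series.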